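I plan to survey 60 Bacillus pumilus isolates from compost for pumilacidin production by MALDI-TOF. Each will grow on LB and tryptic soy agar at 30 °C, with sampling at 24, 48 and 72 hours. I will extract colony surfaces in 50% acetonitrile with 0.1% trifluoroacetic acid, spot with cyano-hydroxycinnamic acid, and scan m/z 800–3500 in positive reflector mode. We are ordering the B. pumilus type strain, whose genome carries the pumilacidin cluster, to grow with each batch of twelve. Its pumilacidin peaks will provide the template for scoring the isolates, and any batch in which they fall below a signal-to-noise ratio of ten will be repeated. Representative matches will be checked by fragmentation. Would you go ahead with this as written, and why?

My first thought is whether the method could miss pumilacidin. It is a family of surfactin-like lipopeptides with ions around m/z 1,000 to 1,150, comfortably inside the scan, and acidified acetonitrile with this matrix suits such compounds. Two media and three sampling times give reasonable cover against differences in expression.

Could I mistake something else for it? Surfactin homologues and their adducts can overlap in mass, but fragmentation is already planned, and that should support assignment to the family even though leucine and isoleucine remain ambiguous.

That leaves the reference, on which both scoring and batch acceptance depend. What I know about the type strain is that it carries the cluster. What the plan needs is that it makes detectable pumilacidin on these plates. Production also requires intact coding sequences, an active phosphopantetheinyl transferase and suitable regulation. Bacillus subtilis 168, for example, retains the surfactin synthetase genes but fails to make the product because its sfp gene is defective. Being a type strain confers taxonomic standing and guarantees nothing about metabolite output.

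I do not know that this strain is a nonproducer, but nothing stated excludes it. If it were silent or weak, there would be no template, and every batch would fail even when the isolates gave excellent spectra. Repeating batches would not cure that, and fragmenting isolate peaks would not repair the acceptance rule. Production only at later times could similarly invalidate sound 24-hour measurements.

So I would not start the full survey as written. I would first grow the type strain on both media, sample at all three times, and confirm by fragmentation that it gives pumilacidin peaks reproducibly above a signal-to-noise ratio of ten. I would spot purified pumilacidin, or commercial surfactin as a detection control, alongside it so that a blank result can be interpreted.

If the strain passes, I would proceed, applying the batch rule under the conditions where it passed. Otherwise, I would replace it with a chemically confirmed producer. I am fairly confident that the survey will find producers, but cannot predict from the cluster alone whether this strain will be one.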